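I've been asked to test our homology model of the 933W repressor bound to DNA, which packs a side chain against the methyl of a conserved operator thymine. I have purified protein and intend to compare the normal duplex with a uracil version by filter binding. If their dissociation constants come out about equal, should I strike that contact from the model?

That wouldn't justify striking it. At one operator position, this repressor binds uracil almost as well as thymine while its footprint changes sharply, and methylating a cytosine there strengthens binding roughly fivefold or more. My position could behave likewise.

I need C:G and 5-methyl-C:G at the modeled position, titrated together. A clear preference for the methylated duplex would support recognition, though it wouldn't prove that my side chain touches it. DNase I footprints, free and bound, offer a way to look for a changed complex. I'll order both cytosine duplexes before editing the model.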